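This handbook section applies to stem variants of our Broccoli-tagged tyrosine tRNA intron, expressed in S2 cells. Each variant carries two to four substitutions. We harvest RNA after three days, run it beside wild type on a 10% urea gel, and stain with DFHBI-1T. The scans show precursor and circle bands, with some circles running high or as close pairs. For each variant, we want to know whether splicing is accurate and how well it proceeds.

1. Log band positions without assigning a cause. Substitutions can slow a correctly spliced circle, and one junction sequence can accompany two bands. Folding and modification are the leading, though unproven, explanations.

2. Write down the circle expected from unchanged cuts, so that designed substitutions are not mistaken for processing errors.

3. Sequence divergent-primer RT-PCR products from wild type and every shifted variant. This step decides accuracy, because some mutations really do move cuts. Align reads to the matching precursor and look for exon gain or intron loss.

4. Excise and sequence paired bands separately, because pooled reads can hide a minor product. When all junctions agree, enter "No splice-site change was detected," regardless of mobility.

5. Score efficiency as circle / (circle + precursor) within each lane, using independent transfections. Compare both bands with a loading control, since precursor decay raises the score.

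6. Stain precursors made in vitro with DFHBI-1T and then for total RNA. A dye-to-total ratio below wild type suggests a misfolded tag, which makes the score unreliable.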